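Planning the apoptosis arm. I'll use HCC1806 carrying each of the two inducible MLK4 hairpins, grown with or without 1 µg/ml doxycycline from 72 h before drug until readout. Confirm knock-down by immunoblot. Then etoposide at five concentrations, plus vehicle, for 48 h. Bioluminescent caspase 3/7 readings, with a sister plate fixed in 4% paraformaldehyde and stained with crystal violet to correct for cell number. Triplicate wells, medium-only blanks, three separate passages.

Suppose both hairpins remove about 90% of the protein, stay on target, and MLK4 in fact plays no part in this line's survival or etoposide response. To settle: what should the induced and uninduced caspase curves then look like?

With MLK4 irrelevant and the hairpins on target, the main remaining difference between your arms is five days of doxycycline. It can inhibit mitochondrial translation and slow growth, which could alter the etoposide response in either direction. Both hairpins would share that effect, so their agreement would not exclude it. To mimic convincing sensitisation, though, it would need to shift the curve by roughly 1.5- to 2-fold. Your 1 µg/ml is about 2 µM, where metabolic changes can be detectable but are usually mild. Marked growth inhibition and apoptosis generally need several to tens of times more, so I would expect little displacement here.

The other question is whether the cell-number correction cancels. Crystal violet measures the biomass still attached, while the luminescent assay also includes dying cells that have detached. Dividing one by the other inflates the signal at high etoposide doses, and enlargement of arrested cells pushes it the other way. These errors change the shape of the curve, but if both arms die and detach alike, they apply equally to each. A modest difference in starting density, say 10 to 20%, should be largely corrected, provided that the cultures stay subconfluent and the readings remain linear.

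The induced and uninduced curves should therefore essentially overlap for both hairpins, despite the 90% loss on the blot. Expect similar low vehicle baselines and the same dose-dependent rise in corrected caspase activity, with similar midpoints and maxima. Raw luminescence may flatten or dip at the highest doses if the cells have passed peak caspase activity by 48 hours, but it should do so in both arms. If you did see a reproducible separation, a non-targeting hairpin with and without doxycycline would show whether the inducer was responsible.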